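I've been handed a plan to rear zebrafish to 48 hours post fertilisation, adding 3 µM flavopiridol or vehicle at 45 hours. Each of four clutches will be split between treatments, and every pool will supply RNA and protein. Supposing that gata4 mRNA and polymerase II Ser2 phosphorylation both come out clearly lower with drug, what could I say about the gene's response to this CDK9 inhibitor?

Clutch differences are the obvious objection, but each clutch supplies its own control. I also notice the lone endpoint, which can mislead when an organism has had long enough to adjust. Chilled fruit flies suspend yolk production and later resume it while still cold, probably as dormancy weakens. Over days, flavopiridol-treated larvae can similarly regain Ser2 phosphorylation and end up with raised gata4.

To be fooled that way, I'd have to sample after the initial response had passed. These embryos get just three hours of drug, and the blot would show inhibition in the very pools supplying the RNA. That is already the right sample for reading direction. I'll run it as written and, given that result, report that acute flavopiridol lowers gata4 while Ser2 phosphorylation is suppressed, consistent with CDK9 supporting its expression.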